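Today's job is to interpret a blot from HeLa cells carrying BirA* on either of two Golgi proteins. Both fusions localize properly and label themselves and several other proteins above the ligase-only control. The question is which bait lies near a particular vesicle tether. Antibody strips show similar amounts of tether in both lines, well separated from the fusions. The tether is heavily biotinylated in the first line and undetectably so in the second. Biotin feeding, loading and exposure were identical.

A missing band can mislead when the protein accepts biotin poorly. Such a protein stays faint even beside an active ligase, and I would need to make it the bait to reveal the relationship. Here, though, the tether is heavily labeled in the first line, by the same enzyme in the same cell type under the same conditions. It plainly accepts biotin, so the ordinary proximity reading applies.

The other routine checks are already covered. The tether is present in both samples, neither fusion hides it, and the second ligase works. I will align the antibody and streptavidin strips for the figure and put the ligase-only control beside them. There is no need to build a tether fusion to test its ability to be labeled.

My report will say that the data support proximity to the first bait and give no evidence that the tether comes within reach, roughly 10 nm, of the ligase on the second. I will not convert the intensity into a distance or claim direct binding.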